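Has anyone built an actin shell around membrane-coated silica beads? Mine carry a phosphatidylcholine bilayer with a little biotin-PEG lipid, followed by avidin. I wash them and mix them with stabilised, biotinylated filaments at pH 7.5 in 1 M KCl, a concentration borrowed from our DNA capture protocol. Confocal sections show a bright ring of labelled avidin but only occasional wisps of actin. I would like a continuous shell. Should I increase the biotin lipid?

Lower the KCl to 50 mM first. The bright ring shows that avidin is already present, and extra binding sites help little if filaments cannot reach them.

DNA capture protocols commonly use streptavidin. Its native form is acidic, so high salt helps negatively charged polymers approach. Avidin has a pI around 10 and attracts actin at your pH. By adding molar salt, you suppress the attraction that delivers filaments for biotin binding. The same reasoning applies on a bead as on a flat membrane.

Wash the coated beads into the low-salt buffer and add approximately 10–100 nM actin through a cut tip. Mix gently for ten minutes, and repeat until the rim stops brightening. Avoid one concentrated dose, which tends to produce tangles. Wash at 50 mM, then check that the shells survive in your final buffer.

Alongside these, process beads whose avidin you blocked with free biotin after coating. If they also gain shells, move to neutravidin. The evidence is mostly qualitative and comes from planar bilayers, so include a 1 M tube for comparison.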